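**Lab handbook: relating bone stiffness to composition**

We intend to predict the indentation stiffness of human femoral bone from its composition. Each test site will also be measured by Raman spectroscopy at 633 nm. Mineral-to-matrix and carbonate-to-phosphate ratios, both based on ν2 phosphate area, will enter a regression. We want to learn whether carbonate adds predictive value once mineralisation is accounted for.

1. Settle the phosphate area first. Full integration includes an organic shoulder near 393 cm⁻¹, raising the mineral predictor and lowering the carbonate one.
2. Anchor backgrounds outside 380–410 cm⁻¹ to protect genuine phosphate intensity.
3. Separate the shoulder by fitting each site's average over 375–500 cm⁻¹ with one Gaussian near 392 cm⁻¹ and four for phosphate. This recommended approach awaits comparison with others and may retain the matrix signal hidden under ν2.
4. Build both predictors from those four areas alone, so that the shoulder enters neither, and then run the regression.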